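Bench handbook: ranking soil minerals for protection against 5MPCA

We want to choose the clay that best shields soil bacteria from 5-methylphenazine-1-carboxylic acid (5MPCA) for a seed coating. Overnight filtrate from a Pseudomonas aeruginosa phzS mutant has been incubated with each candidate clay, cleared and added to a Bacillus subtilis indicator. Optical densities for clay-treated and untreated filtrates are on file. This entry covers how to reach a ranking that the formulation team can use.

Growth readings reflect whatever a filtrate actually contains, and a Pseudomonas phzS mutant can leave negligible 5MPCA in its medium. A clay could therefore rank first by removing some other inhibitor.

1. Check the starting filtrate by positive-mode LC-MS, within 10 ppm of m/z 239.0815, because laboratories disagree about production. If 5MPCA is scarce, repeat the assay as follows.
2. Use E. coli K-12 with a plasmid constitutively expressing phzA-G, phzM and the phzS allele frameshifted at nucleotide 998. Keep this allele, as complete omission has not been tested.
3. Incubate in LB overnight at 30 °C with shaking. Selection sustains yield, so include the antibiotic if the indicator withstands it.
4. Remove cells with a five-minute spin at 7,000 × g and a 0.22 µm filter. Repeat the LC-MS, because redness alone proves little.
5. Treat with clay, clear, and supplement with 5 mM dithiothreitol immediately before inoculation, since reduced filtrate is more active. Match all controls and test the reductant separately.
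6. Run twofold dilutions from full strength with ample aeration, because activity needs oxygen.
7. Rank clays by growth restored relative to matching empty-vector filtrate, which accounts for nutrient changes. Report protection against 5MPCA and its red derivatives together.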